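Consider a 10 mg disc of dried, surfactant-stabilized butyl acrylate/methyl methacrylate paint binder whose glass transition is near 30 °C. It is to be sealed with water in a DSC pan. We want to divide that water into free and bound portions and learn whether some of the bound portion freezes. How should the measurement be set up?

Start from the balance: total bound water = total water − free water. Water still outside the disc freezes as free water, near −20 °C. Because absorption takes days, prompt scanning makes the difference too small and shows no freezing bound peak, even by −60 °C.

Contact must therefore come first, so immerse the weighed disc for about a week. Then total water = loading mass − dry mass. The freezing bound peak now appears near −45 °C, so cool to −60 °C. Finally, since the answer depends on immersion time, state that time with it.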